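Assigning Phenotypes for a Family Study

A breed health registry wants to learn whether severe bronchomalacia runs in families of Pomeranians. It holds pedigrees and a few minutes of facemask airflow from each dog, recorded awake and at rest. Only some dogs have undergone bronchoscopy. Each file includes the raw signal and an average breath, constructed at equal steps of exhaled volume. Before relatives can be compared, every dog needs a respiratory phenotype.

Averaging at equal steps of volume can erase the feature this phenotype needs. Severe collapse can produce a quick exhalation followed by a slow tail lasting roughly three quarters of expiration. Because the tail carries little air, it receives few volume steps, and the curve need not look scooped. Affected relatives could therefore be entered as healthy, distorting any family pattern.

Return to the raw signal, verify zero flow, and take five to ten steady breaths. Expiratory time, Te, runs until the next sustained inspiration. On a flow-time plot, find the fraction of Te remaining once flow has descended below a quarter of its peak. On a plot of unexhaled volume V(t) against time, calculate 100 × ∫V(t)dt / (tidal volume × Te). Even emptying yields 50%, and early emptying yields less.

After excluding leaks and pauses, carry each dog's medians forward. A fraction above 0.14 or an area of 31% or less suggests collapse, but these tentative limits need checking against blinded bronchoscopy. Unflagged dogs cannot be assumed unaffected.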